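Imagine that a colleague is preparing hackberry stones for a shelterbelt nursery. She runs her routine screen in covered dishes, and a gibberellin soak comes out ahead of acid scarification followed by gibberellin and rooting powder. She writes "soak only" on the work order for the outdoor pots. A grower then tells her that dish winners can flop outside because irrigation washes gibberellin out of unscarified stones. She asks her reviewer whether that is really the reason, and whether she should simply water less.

The grower's explanation is possible, but it has not been established. Watering might remove gibberellin unless acid has made the stone more porous. It is also possible that outdoor heat and drying crack acid-weakened stones, or that rooting powder encourages mold in wet dishes. Cutting back the water would stake the crop on one guess.

The weakness in her work order is that it discards two steps on dish evidence alone. Rankings can reverse between dishes and watered soil in stony seed, which is reason enough to check hackberry, and the check works without knowing the cause.

She should take the lot intended for the shelterbelt and prepare four groups: no treatment, gibberellin, acid with gibberellin, and all three components. She should start them simultaneously in dishes and normally watered outdoor pots, with about 70 stones per group in each, and follow emergence for two months or longer. If the soak matches the full treatment outside, her order stands. Otherwise she should rewrite it around the simplest treatment that performs best in the pots.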